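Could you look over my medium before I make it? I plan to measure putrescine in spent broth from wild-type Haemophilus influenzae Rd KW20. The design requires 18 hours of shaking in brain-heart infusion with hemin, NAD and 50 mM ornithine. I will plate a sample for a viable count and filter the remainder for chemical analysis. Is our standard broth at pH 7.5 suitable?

An overnight viable count records the cells that have grown and then survived the changes they made to their medium. Without added ornithine, Rd KW20 acidifies this broth, and starting at pH 9.0 roughly quadruples the 18-hour count, in all likelihood by countering acidic waste. For someone collecting live cells under those conditions, I would change the recipe.

Your design, however, requires 50 mM ornithine. The wild type carries potE-speF, whose products turn ornithine into putrescine and push the pH upward. At that concentration, viable counts become undetectable overnight, and the loss depends on this operon. It happens from pH 7.5 and pH 9.0 alike, so extra NaOH would buy you nothing.

Make your usual broth with the ornithine, add 10 µg/ml hemin and 2 µg/ml NAD just before use, and shake at 37 °C. Expect blank plates at 18 hours, and report the count as below your detection limit. Record the final pH and filter the broth for putrescine analysis. Go ahead at pH 7.5.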